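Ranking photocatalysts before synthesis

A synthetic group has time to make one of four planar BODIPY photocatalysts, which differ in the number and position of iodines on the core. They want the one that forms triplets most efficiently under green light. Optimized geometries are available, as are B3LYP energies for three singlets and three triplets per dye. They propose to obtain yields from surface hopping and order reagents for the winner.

The ranking depends on states missing from these data. The low ππ* states have mutual spin–orbit couplings of only a few cm⁻¹, whereas their couplings to iodine lone-pair (nπ*) states, roughly 2 eV higher, reach hundreds or more. B3LYP can underestimate these charge-transfer states by over 1 eV while getting the color right. Mixing varies as (coupling/gap)², so halving a gap roughly quadruples it.

Before calculating yields, obtain about ten singlets and ten triplets per dye with ADC(2), adding roots until every iodine's nπ* states and the lowest C–I σ* excitations appear. Repeat with candidate functionals, including M06-2X and Tamm–Dancoff BHLYP, keeping the triple-zeta basis and pseudopotential fixed. Match states by orbital character and discard functionals that put either group far too low. Rank the remainder on singlet and triplet energies and ordering, tolerating an S1 about 0.4 eV too high. Then propagate with the strongly coupled upper states included.

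How much the functional changes crossing times is unmeasured. Repeat close rankings with a second acceptable functional before ordering reagents.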